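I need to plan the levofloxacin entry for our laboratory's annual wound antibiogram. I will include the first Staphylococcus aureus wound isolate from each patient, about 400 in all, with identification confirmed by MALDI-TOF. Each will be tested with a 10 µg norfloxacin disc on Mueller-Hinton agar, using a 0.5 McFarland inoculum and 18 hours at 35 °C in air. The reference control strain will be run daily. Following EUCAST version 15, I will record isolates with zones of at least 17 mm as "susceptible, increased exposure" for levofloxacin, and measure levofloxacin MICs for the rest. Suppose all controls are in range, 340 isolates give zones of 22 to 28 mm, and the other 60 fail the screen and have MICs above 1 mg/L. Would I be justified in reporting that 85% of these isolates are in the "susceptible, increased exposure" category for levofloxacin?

Most of this entry rests on a drug I am not reporting, so I have to be satisfied that norfloxacin can speak for levofloxacin. In S. aureus, fluoroquinolone resistance usually develops through changes in topoisomerase IV and then gyrase, sometimes helped by efflux. Norfloxacin is sensitive to the early changes, which makes it unlikely that a levofloxacin-resistant isolate would pass. EUCAST provides for exactly this inference, and the MALDI-TOF identification confirms that I am applying it to the right organism.

Could small technical errors have moved isolates across the cutoff? My medium, inoculum and incubation follow the standard method, and the daily controls are in range. The smallest passing zone is 22 mm, a full 5 mm above the threshold, so a reading error of a millimetre or two would change no classification.

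The screen can also flag isolates for which levofloxacin remains active, and calling every failure resistant might have understated my percentage. However, I have MICs for all 60, and each exceeds the resistance breakpoint of 1 mg/L. Every isolate is thus classified and remains in the denominator. The wording is right too, because EUCAST places wild-type staphylococci in the increased exposure category for levofloxacin, so the large zones do not justify reporting susceptibility at standard dosing.

Taking only the first isolate per patient prevents repeatedly cultured chronic wounds from inflating the resistant count. Wounds that get sampled may differ from those that do not, but my claim concerns these laboratory isolates. If I used the figure to anticipate similar isolates, sampling uncertainty would give a 95% interval of roughly 81 to 88%, which is adequate for an antibiogram.

I am confident in the result, and measuring MICs for the other 340 would add cost with little prospect of changing it. I will report 85% (340 of 400) as "susceptible, increased exposure" for levofloxacin, noting that the category was inferred from the norfloxacin screen under EUCAST version 15.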